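A spent-donor control is meant to show that an effect on brain receptors requires intact nitric oxide donor. But S-nitrosocysteine aged in air and light can itself suppress receptor responses, probably through its decay products, obscuring what fresh donor does.

Similarly, worms are fed unmetabolisable L-glucose to control for osmotic effects. It can act as ordinary glucose does, making a real sugar response look merely osmotic. Neither "blank" is blank.

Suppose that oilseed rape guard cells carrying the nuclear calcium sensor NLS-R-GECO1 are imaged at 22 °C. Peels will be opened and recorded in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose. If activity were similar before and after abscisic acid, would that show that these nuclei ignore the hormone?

The inference rests on an unverified blank, and two conditions can match because both are active.

| Treatment | Presumed blank |
|---|---|
| Fresh donor | Aged donor |
| Glucose | L-glucose |
| Abscisic acid | Opening buffer |

A real hormone response could therefore be mistaken for none.

Remember that in Arabidopsis guard cells, 20 µM CaCl₂ suffices to generate nuclear fluctuations, even at 50 mM KCl. To learn whether rape behaves alike, watch peels for 45 minutes with and without calcium, adding only vehicle. If leaving it out steadies the traces, repeat the experiment: open in full buffer, record a five-minute baseline without added CaCl₂, and supply the hormone in that same solution.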